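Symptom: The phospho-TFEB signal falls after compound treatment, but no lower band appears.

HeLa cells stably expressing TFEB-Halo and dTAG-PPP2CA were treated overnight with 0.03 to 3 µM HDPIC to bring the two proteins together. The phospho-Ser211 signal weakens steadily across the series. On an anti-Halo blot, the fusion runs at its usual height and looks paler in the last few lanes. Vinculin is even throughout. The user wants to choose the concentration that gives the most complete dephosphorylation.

Likely cause: The compound is lowering the amount of TFEB-Halo. Chloroalkane bridges between HaloTag and dTAG, including HDPIC and PhosTAC7, can deplete this fusion dose-dependently without detectably dephosphorylating it. Choosing the weakest phospho-band could simply select the greatest protein loss. Destabilisation by covalent labelling and poor geometry for catalysis are possible explanations, but both are unproven.

Remedy:

1. Express the target with active dTAG-PPP2CA, with the inactive H118Q version, and with dTAG alone. Adjust transduction until levels match, as the mutant may express poorly.

2. Treat all three lines with the dose series. Include lysate treated with lambda phosphatase, which moves TFEB down by roughly 20 apparent kDa.

3. Calculate two values per lane. Abundance is the whole TFEB smear divided by vinculin. Site phosphorylation is phospho-Ser211 divided by total TFEB. Keeping these separate matters most for the diagnosis.

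4. Count a shift or lower phosphorylation ratio only if it needs both compound and active enzyme. Fading in every line indicates depletion by the compound.

5. If you find only depletion, keep PPP2CA and replace Halo with bromoTAG. The same enzyme dephosphorylates TFEB rapidly through the non-covalent bromoTAG-dTAG bridge BDPIC, in either tag orientation. Begin at 100 nM for two hours and repeat the controls. Overexpressed TFEB can shift within half an hour, and you should not assume that micromolar doses cause a hook effect.

6. Verify the complex by co-immunoprecipitation, and compete with a 10- to 100-fold excess of a non-degrading ligand for either tag. Expect BDPIC washout to restore mobility in about one to four hours.

7. Repeat at endogenous expression, where the shift may be smaller. Assay function separately, because nuclear entry can occur with little target gene induction.

Validate the tags and ligand again whenever the substrate changes.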